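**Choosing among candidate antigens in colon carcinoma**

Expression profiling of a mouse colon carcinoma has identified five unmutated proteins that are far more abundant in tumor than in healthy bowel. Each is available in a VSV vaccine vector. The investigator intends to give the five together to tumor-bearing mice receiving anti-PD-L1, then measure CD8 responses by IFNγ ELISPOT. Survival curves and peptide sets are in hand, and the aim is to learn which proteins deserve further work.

The harvest date can determine the answer. Although antiviral T cells peak at around 7 to 10 days, self-reactive cells may accumulate for weeks. At one fifth of the dose, a useful antigen can therefore look inert early on.

Make the selection about 30 days after dosing ends, and use a day 10 cohort for kinetics only. Give equal doses of each vector, and retest failures individually at full dose. Each harvest needs an antibody-only group and an irrelevant-antigen vector group matched for total dose and antibody.

Assay purified CD8 cells against the carcinoma, an unrelated tumor, candidate peptides and a VSV peptide. Keep one plating density throughout, adding a lower one late. Net spots per million equal (stimulated − unstimulated spots) × 10^6 / CD8 cells plated. Advance candidates with antigen-specific counts above concurrent vector controls.

Fix harvest assignments beforehand, treat early enough for controls to survive, and log deaths, which can bias late means upward. Because the evidence for this schedule is slender, follow borderline, rising responses beyond day 30.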